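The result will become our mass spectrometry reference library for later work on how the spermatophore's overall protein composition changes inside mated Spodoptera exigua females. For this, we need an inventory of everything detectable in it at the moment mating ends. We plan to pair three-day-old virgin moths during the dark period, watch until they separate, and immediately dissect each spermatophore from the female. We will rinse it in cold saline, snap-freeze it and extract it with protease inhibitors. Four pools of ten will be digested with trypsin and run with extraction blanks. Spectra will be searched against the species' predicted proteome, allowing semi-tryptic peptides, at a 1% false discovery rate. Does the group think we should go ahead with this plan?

Waiting for the pair to separate means the spermatophore will already have spent time inside the female, picking up her secretions and meeting her proteases. That would matter if you wanted to assign every protein to the male. You want its overall composition when mating ends, however, so female proteins and early cleavage products belong in the baseline. Immediate dissection and freezing limit further change, while the semi-tryptic search can recover peptides with one end cut by a moth enzyme.

Cold saline removes adhering fluid, but could also leach soluble contents. The spermatophore has a tough wall, and a small protein diffuses only about a tenth of a millimetre in a minute even in free water. A rinse should therefore mainly remove loose surface material, and losses through the opening should be slight. Since you are recording which proteins are present across forty specimens, small losses are unlikely to erase many entries.

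The protease inhibitors could also inhibit your trypsin, and some can modify proteins. In ordinary sample preparation, though, the small inhibitors are removed or greatly diluted before digestion, and reactive ones such as PMSF decay in water. Any chemical modification usually affects only a fraction of the peptides, leaving others to identify each protein. I see nothing here that calls for more than routine handling.

Allowing semi-tryptic peptides enlarges the search space roughly tenfold or more, creating more chance matches. Decoy matches rise along with them, so the 1% threshold becomes stricter, costing a little sensitivity in return for real cleavage products. Pooling similarly dilutes a protein unique to one moth tenfold, but preserves those commonly present, which are the ones your later comparisons will depend on. Four pools will show repeatability, and the blanks will flag handling contaminants.

None of these effects looks likely to undermine the reference library, and I am confident that the sampling matches your question. Go ahead with the plan as it stands.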